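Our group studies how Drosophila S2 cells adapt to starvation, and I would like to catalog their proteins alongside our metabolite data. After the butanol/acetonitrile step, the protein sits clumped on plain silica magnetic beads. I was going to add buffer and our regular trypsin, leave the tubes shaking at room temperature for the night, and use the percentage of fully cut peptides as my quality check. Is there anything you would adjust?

Those clumps are solvent-aggregated protein on silica, which tends to give a shorter catalog after an unheated overnight digest. Switch to heat-stable rapid trypsin in its matching buffer, at 1:10 enzyme:protein, shaking at 60 °C for 40 minutes. You could gain about a quarter more proteins.

Change your quality check too. The fully cut percentage disregards protein stranded on the beads and can reward the worse preparation. The benefit is unconfirmed in fly cells, so prepare four equal samples by each route and let identifications, coverage and reproducibility decide.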